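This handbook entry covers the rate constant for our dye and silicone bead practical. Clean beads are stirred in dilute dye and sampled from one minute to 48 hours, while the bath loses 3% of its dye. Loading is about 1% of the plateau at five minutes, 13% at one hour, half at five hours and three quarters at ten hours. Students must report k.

1. Look at the earliest readings, because a rapid diffusion burst would inflate k in a fit through zero and call for a free intercept with the origin omitted. Here the gap to the plateau halves every five hours from the outset, so there is no burst to accommodate.
2. Fit the ordinary curve, q = qe[1 − exp(−kt)], with q as loading and qe as its plateau, because one rate describes the entire run.
3. Report the fitted k. It should be near 0.14 per hour, since that is ln 2 divided by the half-time.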